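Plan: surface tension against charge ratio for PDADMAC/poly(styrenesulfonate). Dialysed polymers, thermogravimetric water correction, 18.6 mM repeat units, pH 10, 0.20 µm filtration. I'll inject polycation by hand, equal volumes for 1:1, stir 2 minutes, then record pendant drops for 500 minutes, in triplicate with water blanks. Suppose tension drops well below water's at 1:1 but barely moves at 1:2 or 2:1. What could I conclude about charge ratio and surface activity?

Let's picture what reaches the surface. Either polymer alone is highly charged and prefers water at this concentration. With one in excess, the complexes carry a charged shell that hinders adsorption. Near balance, that repulsion largely disappears and the paired chains can accumulate at the interface.

Could our hand-mixed 1:1 sample miss true balance? It could, but dialysis and water correction address the main concentration errors, and both polymers keep their charge at pH 10. We might be off by a few percent, as a rough estimate, whereas the comparison mixtures contain a twofold excess. A small mismatch or uneven mixing could change the size and speed of the drop, but it cannot plausibly reorder those compositions. Leftover charge should also weaken adsorption, so a large drop suggests that we came close enough.

We might also suspect a trace surfactant accumulating over 500 minutes. The water blanks cover the apparatus, and both polymer stocks are present in the off-ratio mixtures. An impurity would therefore need to survive dialysis and act strongly only at 1:1, which is a less likely explanation.

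We can conclude that surface activity depends strongly on charge ratio under these conditions: near-stoichiometric mixtures lower the tension, consistent with adsorption of nearly neutral complexes, while a twofold excess of either polymer largely suppresses that effect over 500 minutes. Three ratios won't tell us how wide the active window is or whether its optimum lies at exactly 1:1.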